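Shaving and scrubbing a horse's skin is meant to provide a clean site for testing an injection. It can also leave invisible ulcers for days. Saline sites are then injured too, and a drug's damage may be lost against them. Untouched skin reveals the problem.

A buffer blank is meant to define zero damage to red blood cells. But cells can burst more in buffer than with a harmless protein, which probably shields them, so subtracting the blank hides weak activity. Both controls have already moved toward a positive result.

**Exercise**

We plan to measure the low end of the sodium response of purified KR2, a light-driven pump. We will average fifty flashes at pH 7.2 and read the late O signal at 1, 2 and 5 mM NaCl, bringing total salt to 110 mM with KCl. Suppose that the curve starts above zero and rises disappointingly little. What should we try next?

**Solution**

The lowest point is dominated by an ingredient chosen to do nothing. If that ingredient produces the measured response, it lifts the floor, and no amount of averaging will lower it. KCl stands where the skin preparation and bare buffer stood. It is also most abundant where sodium is scarcest, so it could flatten the curve and suggest that 1 mM sodium already does much of the work. An "untouched" sample without filler is insufficient here, since it changes ionic strength.

KR2 can use potassium as a weak substrate, probably giving an O signal that is nearly absent with 1 mM sodium alone. Because laboratories report mixed results, test this directly. Repeat the series with non-transported N-methyl-D-glucamine as filler, at matched pH and ionic strength, and include 110 mM sodium. If potassium is responsible, the floor should fall, then rise as potassium is added back at fixed sodium. A vanished O signal would not show proton pumping, since O can change independently of transport. Confirm any transport claim by voltage clamp.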